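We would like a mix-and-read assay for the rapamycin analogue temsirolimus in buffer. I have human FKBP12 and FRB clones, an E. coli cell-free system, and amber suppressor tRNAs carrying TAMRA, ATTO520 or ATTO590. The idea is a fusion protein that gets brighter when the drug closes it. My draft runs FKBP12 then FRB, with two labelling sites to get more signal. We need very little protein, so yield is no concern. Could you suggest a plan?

Redraw the construct with a single N-terminal dye, then FRB, then FKBP12. FRB has four tryptophans to FKBP12's one, and they must contact the dye to produce the quenching that the drug will relieve. Leave out the second label even though yield does not worry you. It helps some antibody sensors, but in this pair a mid-linker dye can weaken the response, possibly because the dyes keep quenching one another after the drug binds.

Next, fill in the connections. Put the amber codon in a short leading tag, with a flexible spacer of about eight residues before FRB and a flexible linker of about fifteen between the domains. Purify using a C-terminal tag, which truncated products lack.

Use your ATTO520 tRNA first. If you have capacity, compare the other dyes and the opposite order, because the supporting evidence is limited to rapamycin in buffer and to one position for the second dye.

For the first test, dilute the sensor to 0.5 nM in PBS with 0.05% Tween 20 and 1% BSA at 25 °C. Record fluorescence without drug (F0) and at saturation (Fsat), with a solvent control. Use 1 µM rapamycin as a positive control, which should act within two minutes, and check the timing and saturating dose for your analogue.

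Then read 0.5 nM sensor in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Fden/F0 estimates the most brightening possible, while (Fsat − F0)/(Fden − F0) tells you what share of the quenching the drug removes. If the first is about one, change the dye or move it. If the first is large and the second small, concentrate on release, because more quenchers will not solve that.

Finally, titrate temsirolimus and fit a four-parameter logistic curve to confirm saturation and obtain the EC50. A rise of about half would be a good outcome. Report Fsat/F0 as the response, since the denatured ratio is only an upper limit.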